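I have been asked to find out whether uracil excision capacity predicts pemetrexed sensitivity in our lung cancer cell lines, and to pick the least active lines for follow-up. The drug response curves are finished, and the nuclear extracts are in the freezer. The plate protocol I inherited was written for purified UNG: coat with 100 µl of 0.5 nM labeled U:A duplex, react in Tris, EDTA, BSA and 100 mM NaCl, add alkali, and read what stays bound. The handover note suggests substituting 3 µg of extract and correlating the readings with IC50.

My ranking will only mean something if the enzyme can reach the uracil. At 3 µg, with no other DNA supplied, nuclear binding proteins will probably occupy the duplex regardless of BSA and salt. Apparent excision is then poor, and it drops as loads pass about 0.5 µg. I could label an active line repair-deficient while my standards looked flawless. Differences in carried-over DNA might even shape the ranking.

So my main decision is to put 1 µg/ml herring sperm DNA into every extract and calibration well as a decoy. That should suit this coating and salt. If I alter the setup, I will vary the competitor at the heaviest load and settle on the minimum that brings cleavage to its maximum without moving the calibration.

The evidence for covered substrate is indirect, and the cutoff may differ among lines, so I want my own test. I will give extract-treated wells excess purified UNG ahead of the alkali. They ought to lose as much label as wells receiving UNG without extract. Any deficit suggests that access is still limited.

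For numbers, I will fit the standards to y = A·exp(−Bx) + C and turn each retained signal y into activity with x = −ln[(y − C)/A]/B. Values close to C need repeating with less extract.

Each line gets twofold dilutions from 4 µg down to 0.5 µg. I will accept the range where activity per microgram holds steady, and revisit access if it sags at the top. If activities are steady but too small to separate, I can move the whole panel to U:G for about five times the rate.

I also need undamaged duplex to remain uncut, and uracil glycosylase inhibitor to eliminate most activity wherever UNG is the main enzyme. Once those checks pass, I can plot activity per microgram against IC50 and choose the follow-up lines.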